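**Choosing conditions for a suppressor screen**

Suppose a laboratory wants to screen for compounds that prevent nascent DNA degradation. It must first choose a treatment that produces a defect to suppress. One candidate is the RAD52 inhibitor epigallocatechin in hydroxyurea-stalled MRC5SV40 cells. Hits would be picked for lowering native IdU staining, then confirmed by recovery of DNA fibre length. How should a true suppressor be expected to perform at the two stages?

Most people would first confirm hits on conventional spreads, and so risk discarding real suppressors. RAD52 inhibition raises native staining here without significantly shortening conventional tracts, leaving no deficit to rescue. The MRE11 inhibitor mirin lowers the staining yet actually shortens those tracts. An S1 nuclease protocol does show a deficit, which mirin reverses.

Digestion is the likely, though unproven, reason for this difference, so adopt the procedure whole. Within four hours of stalling, permeabilise cells for 5–10 minutes in 0.5% Triton X-100, 300 mM sucrose, 100 mM NaCl, 3 mM MgCl₂ and 10 mM MOPS pH 7. Wash in PBS, then pH 4.6 buffer containing 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol. Apply 20 U/mL S1 for 30 minutes at 37°C. Wash in that buffer, then PBS with 0.1% BSA, and scrape, pellet and spread.

Before screening, compare inhibited and uninhibited cultures by direct spreading, enzyme-free mock digestion and S1 digestion. Once shortening proves specific to S1, confirm hits that way, with 50 µM mirin as the positive control.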